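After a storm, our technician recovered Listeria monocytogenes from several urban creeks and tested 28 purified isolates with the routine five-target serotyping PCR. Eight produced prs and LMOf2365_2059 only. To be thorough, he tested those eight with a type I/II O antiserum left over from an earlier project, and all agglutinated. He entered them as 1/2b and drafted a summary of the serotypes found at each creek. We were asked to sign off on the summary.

Bands on these gels arise from marker genes, whereas agglutination arises from surface antigens, and the two can part company as strains gain or lose DNA. In surface water, the supposed 1/2b pattern can come from 4b sequence type 782, which is missing LMOf2365_1900. It can also come from 1/2a strains in which lmo0737 has disappeared and LMOf2365_2059 has arrived. Amplifying the targets again would separate neither group from real 1/2b.

His antiserum test addresses only part of this problem. It argues against 4b, but 1/2a and 1/2b share their O antigens, so all eight could still be 1/2a. The difference lies in the flagellar H antigens.

Before we sign, he should submit live cultures for the full O and H panels. If that service is unavailable, he should obtain genome sequences and place them among serotyped references using core-genome multilocus sequence typing. The summary should carry the serotype supported by that work, with the method and original bands recorded beside it. Until then, all eight entries should read "PCR profile IIb, serotype unconfirmed."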